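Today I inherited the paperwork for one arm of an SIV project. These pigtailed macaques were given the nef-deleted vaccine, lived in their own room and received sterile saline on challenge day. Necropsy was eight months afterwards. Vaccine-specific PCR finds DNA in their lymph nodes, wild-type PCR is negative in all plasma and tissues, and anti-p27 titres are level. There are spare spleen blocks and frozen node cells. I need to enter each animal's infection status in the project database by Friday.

A challenge virus can infect an animal and fall below PCR detection while leaving protein or T cell memory behind. That is why, in an exposed vaccinee, I would test node cells against Nef peptides the vaccine cannot encode and stain spleen for wild-type Nef. An animal with only those signs would need its own category.

These animals received saline, though, and were housed apart. They met no challenge virus, so there is no hidden challenge infection to uncover. The ordinary reading of the PCR is right, and I can work through it as usual.

1. I'll match animal numbers and sample dates to the inoculation records, as I would for any database entry.

2. I'll check that each PCR run had working positive controls, clean blanks and adequate sample input. Any failed run gets repeated before I use it.

3. I'll tabulate the vaccine-specific results by tissue and date. Vaccine DNA in the nodes shows that the vaccine took and that its DNA persisted, although DNA alone doesn't tell me whether it was still replicating.

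4. I'll record the wild-type results as not detected and give the detection limits. This is what I expect from an unexposed group.

5. I'll enter the antibody titres from before and after the saline dose. Their stability fits the rest of the record.

6. I'll give each animal the status "vaccine virus detected, mock challenged, no wild-type virus detected". I'll leave them out of any calculation of the proportion protected, since their protection was never tested.

I don't need peptide stimulations or extra staining to finish by Friday. I will tell whoever has the challenged arms about the spare cells and blocks, because vaccinated, unchallenged material is the best negative control for their Nef assays.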